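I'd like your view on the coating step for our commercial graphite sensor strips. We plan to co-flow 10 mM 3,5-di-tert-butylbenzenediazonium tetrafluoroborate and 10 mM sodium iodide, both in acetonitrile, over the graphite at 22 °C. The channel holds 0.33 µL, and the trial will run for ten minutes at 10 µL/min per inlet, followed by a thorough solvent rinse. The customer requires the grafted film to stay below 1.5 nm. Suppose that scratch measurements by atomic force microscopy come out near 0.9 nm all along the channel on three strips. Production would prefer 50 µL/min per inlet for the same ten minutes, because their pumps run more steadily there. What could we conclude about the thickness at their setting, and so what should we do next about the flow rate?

A thickness measured at one flow rate transfers to another only if something other than reagent supply or time limits growth. Ordinary diazonium salts form multilayers because aryl radicals attack rings already attached to the surface, so faster delivery can thicken the film. This salt differs because its two tert-butyl groups occupy the 3 and 5 positions and shield the remaining ring positions. Growth should stop at about one layer, and 0.9 nm is consistent with that.

Could the trial film instead be thin because reagent ran short? The total flow rises from 20 to 100 µL/min, so production would supply five times as much. Depletion would tend to produce a gradient along the channel, however, and none is seen in the supposed results. More decisively, extra radicals would still lack accessible sites for a second layer.

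Could iodide activation defeat that limit? It changes how the radicals are generated, but the shielding belongs to the grafted molecule. Loose by-products could add apparent height, but the thorough acetonitrile-compatible rinse should remove them, and faster flow would tend to sweep them away.

Could faster flow leave too little time to react? Residence time falls from 0.33/20 × 60, about 1 second, to 0.33/100 × 60, about 0.2 seconds, while the surface is still exposed for ten minutes. The streams would also mix over a narrower band. That creates a risk of sparser or narrower coverage, but offers no route to exceeding the thickness ceiling.

The sensible step is to adopt 50 µL/min per inlet without a flow-rate study. The film should remain near 0.9 nm or below, and confidence that it will stay under 1.5 nm is high, although this is a chemical inference. The one worthwhile precaution is to check coverage across the channel width on the first production strip.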